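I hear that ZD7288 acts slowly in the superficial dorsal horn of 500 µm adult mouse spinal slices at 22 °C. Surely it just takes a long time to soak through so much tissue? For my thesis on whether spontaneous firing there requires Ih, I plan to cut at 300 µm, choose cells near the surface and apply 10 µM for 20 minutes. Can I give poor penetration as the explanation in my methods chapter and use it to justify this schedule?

No, you can neither state that as the cause nor base your schedule on it. The delay itself is real: in those 500 µm slices, 10 µM ZD7288 can need well over an hour to remove nearly all of Ih. Its cause is unsettled. Penetration is a candidate, but the drug may instead be slow to reach its site within the cell, in which case thinner tissue might gain you little. Tetrodotoxin and synaptic blockers work within 30 minutes in the same slices, so the delay is not common to all drugs.

Start from 90 minutes, which works at 500 µm, and check the timing at 300 µm as follows.

Voltage-clamp a few neurons at your intended depth, temperature and flow, some in 10 µM ZD7288 and some in vehicle. Hold at −62 mV and step to −132 mV for 1.5 seconds every five minutes. Subtract the instantaneous current from the steady-state current to obtain Ih. Pick a time at which it has almost vanished in drug but remains stable in vehicle.

For the firing experiments, give 5 µM NBQX and 20 µM picrotoxin for 30 minutes, with the last five serving as control. Keep them flowing, add ZD7288 for your chosen time, and measure the last five minutes of that period. A unit is inhibited if it drops to a fifth of control or less. Score only spontaneous spikes, because ZD7288 can increase evoked firing.

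Run vehicle recordings of the same length to control for rundown. Off-target action remains possible, so write that silencing supports dependence on Ih.

In the chapter, say that block develops slowly in 500 µm slices and that you set your exposure by measuring the current. Book the rig for 90-minute applications, and shorten them only if your own clamp recordings show nearly complete block sooner.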